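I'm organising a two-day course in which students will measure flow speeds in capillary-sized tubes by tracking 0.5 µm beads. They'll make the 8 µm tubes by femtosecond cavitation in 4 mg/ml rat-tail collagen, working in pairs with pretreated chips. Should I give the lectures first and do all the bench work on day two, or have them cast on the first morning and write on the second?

The first timetable has them hollowing out a material minutes after it turns solid. Firm enough to handle can come well before firm enough to keep a tunnel, and the difference only shows when the tunnel loses its temporary support.

Your students would watch bubbles trace out handsome tubes, which would then seal as the gas went, probably because fresh collagen is too lightly crosslinked. They would have no flow to measure, and would likely blame their own pipetting.

Split the bench work. Collagen needs more than setting before you cavitate it, and about 24 hours is a wait known to work for your recipe. Have each pair cover their set gel with buffer and leave it until the next morning. Calibrate the laser on a spare from that batch. Then put a two-hour lecture after the writing, so the bubbles can clear before anyone checks the lumens and adds beads.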